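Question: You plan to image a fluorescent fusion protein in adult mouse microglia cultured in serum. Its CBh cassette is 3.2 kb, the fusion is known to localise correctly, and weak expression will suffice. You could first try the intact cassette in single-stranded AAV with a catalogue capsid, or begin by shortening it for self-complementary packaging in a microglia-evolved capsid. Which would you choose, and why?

Model answer: Interference by the tag is a minor worry, as the fusion localises properly. What matters is that one option pays in advance to overcome a barrier nobody has measured here. Barriers to delivery depend on both the carrier and the state of the recipient, so a general reputation may overstate them. Assuming that these microglia are resistant, and single-stranded genomes slow, could cost weeks of cloning and about a kilobase of useful cassette.

Neonatal mouse microglia in serum can express single-stranded CBh vectors in standard AAV-DJ within two days, weakly and evenly, without detectable inflammatory marker induction. The cause is unknown, laboratories' results are mixed, and adult cells may differ, so this justifies only a trial.

I would test the intact cassette in AAV-DJ at 5 × 10^4 genomes per cell and threefold either side. On day two I would count fluorescent cells and compare inflammatory transcripts with untreated and LPS controls, turning to a specialised capsid or mRNA if the trial failed.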